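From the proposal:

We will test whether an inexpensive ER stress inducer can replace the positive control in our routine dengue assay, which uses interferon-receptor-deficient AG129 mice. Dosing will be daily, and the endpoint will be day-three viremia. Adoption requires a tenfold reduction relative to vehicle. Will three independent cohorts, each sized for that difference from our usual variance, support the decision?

Reviewer's comment:

An effect measured in an altered stock may not hold in an intact one. Deleting a polysaccharide gene in Vibrio fischeri, for unknown reasons, can make a nearly irrelevant regulator look like a repressor. Similarly, a host-directed antiviral may need interferon signaling, so AG129 mice could understate its value.

That misleads only when the result is carried over to normal hosts. This compound's sole job is to work in AG129 mice, and if it fails for want of interferon signaling, it is still an unsuitable control. The replication is appropriate. Run the three cohorts, analyze log viremia with cohort as a block, and apply the tenfold criterion.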